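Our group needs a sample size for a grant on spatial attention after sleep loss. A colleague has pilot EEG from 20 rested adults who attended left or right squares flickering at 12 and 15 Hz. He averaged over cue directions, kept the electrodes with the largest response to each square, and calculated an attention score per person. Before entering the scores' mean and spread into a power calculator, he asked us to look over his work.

A sample size based on these scores could be far too large, and the grant could commit us to electrodes that miss the effect. Flicker responses usually peak opposite the stimulus, whereas their modulation by attention can appear on the same side. Averaging over cues does not prevent this mismatch. Its cost in sensitivity is unmeasured, and contralateral effects occur too, so he must locate the effect in the pilot.

He should submit each square's attended minus unattended maps to a whole-scalp cluster permutation test. Adjacent paired t-values with matching signs and p < .05 are summed. Each absolute sum is compared with the maxima from at least 1,000 random sign reversals of participants' complete maps, correcting for both squares.

Scoring people at electrodes they helped select would inflate the effect and leave the study too small. He should therefore find clusters with each person left out, average that person's power there, take square roots, and calculate (attended − unattended)/(attended + unattended). Those scores can inform the calculation, alongside the smallest sleep-related change worth detecting.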